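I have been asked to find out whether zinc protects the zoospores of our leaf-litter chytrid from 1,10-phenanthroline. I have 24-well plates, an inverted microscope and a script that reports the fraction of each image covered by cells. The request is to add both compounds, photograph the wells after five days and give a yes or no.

What would an almost bare well tell me? A dead spore covers very little area, but so does a living, arrested one. Zinc could keep spores alive without letting them grow, and I would wrongly answer no. I need to remove the chelator and look again.

I will prepare solvent, zinc, chelator and zinc-plus-chelator wells in duplicate from at least three independent harvests. The ZnCl₂ goes in from the start at 100 µM, or less if it harms spores alone. I will try 4, 20 and 100 µM phenanthroline, with 20 mM MgCl₂ and CaCl₂ as separate specificity comparisons.

On day 5 I will take images and keep the plates, however hopeless they look. Every well then gets its liquid replaced with 1 mL of plain medium. That includes the chelator-only wells, since those spores might recover unaided. I will check that spores remain, gently spinning down and returning any unattached ones. On day 9, or later if growth is slow, I will image with the same settings and make sure that new area is sporangia rather than precipitate.

For each day, protection is combined-well area fraction minus chelator-only area fraction. I will test it using a beta mixed model with metal, chelator, time and their interactions, plus random effects for wells within harvests, and correct for multiple comparisons.

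An advantage on day 5 would mean that zinc supports growth during exposure. One appearing only on day 9 would mean that it preserves the ability to recover. Equal regrowth calls for more chelator, and no regrowth calls for less chelator or a shorter exposure.

Evidence for delayed protection is thin, and it may be partial or absent in my species, so these settings are provisional. Nor would rescue prove a zinc-specific target, because the metal might simply bind the chelator.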